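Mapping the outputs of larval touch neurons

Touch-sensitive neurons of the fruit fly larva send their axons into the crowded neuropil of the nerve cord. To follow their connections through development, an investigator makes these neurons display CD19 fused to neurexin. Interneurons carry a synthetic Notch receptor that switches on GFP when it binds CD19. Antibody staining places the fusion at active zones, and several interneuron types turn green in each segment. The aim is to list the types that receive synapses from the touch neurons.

First test whether the ligand labels cells known to receive no synapses from the donors. Use electron microscopy reconstructions to pick recognizable interneurons that touch these axons without receiving input. Confirm that they express the receptor, count how often they turn green, and reject the ligand if this exceeds the background in larvae lacking its driver.

Active-zone staining cannot replace this test. Neurexin fusions can be convincingly enriched at synapses and still label non-partners, probably because leftover ligand on axon shafts activates receptors at ordinary contacts. In the adult antennal lobe, this shows up as labeled projection neurons from the wrong glomeruli.

Better starting points are neuronal synaptobrevin, with the CD19 extracellular domain after its transmembrane segment, and syndecan, with that domain at its amino terminus. Pair them with a receptor carrying neuroligin's intracellular domain. Their record rests on a few glomeruli, and results differ between laboratories, so run the same check on both in larvae. Any new partner remains a candidate until electron microscopy or paired recordings confirm it.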